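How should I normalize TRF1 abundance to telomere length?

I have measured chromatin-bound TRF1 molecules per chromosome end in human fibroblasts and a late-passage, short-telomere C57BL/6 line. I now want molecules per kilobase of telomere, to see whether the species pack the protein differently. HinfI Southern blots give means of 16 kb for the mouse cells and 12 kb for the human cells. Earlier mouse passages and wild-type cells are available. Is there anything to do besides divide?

Convert both means to repeat lengths before dividing. Mouse HinfI fragments contain roughly 10–15 kb of subtelomeric DNA, compared with a few kilobases in humans. Dividing by 16 could understate your mouse density twofold or more and create a false species difference.

1. Gather wild-type, early and late samples from the same background, covering a wide length range.

2. Digest with HinfI, then quantify fluorometrically and load equal amounts on one pulsed-field gel. Also run the short samples on a constant-field 0.7% gel, since pulsed-field analysis can miss fragments below about 5 kb.

3. Denature and hybridize with a telomeric probe. From background-subtracted intensities ODᵢ at lengths Lᵢ, calculate I = ΣODᵢ and M = ΣODᵢ/Σ(ODᵢ/Lᵢ) for every lane.

4. Fit M = S + kI within each gel. This is the key step: signal follows repeat content, so the intercept S estimates the average subtelomeric length. Check linearity and agreement between gels, because unequal loading or interstitial repeats can distort it.

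5. Use M − S as your denominator, propagate its uncertainty, and report raw M too. If calibration is impossible, subtract about 10 kb and call the density approximate. Obtain the human denominator with its own offset or by sequencing.

6. Check by quantitative FISH with both species' metaphases on one slide, telling them apart by centromere position. Their intensity ratio should match the corrected length ratio.

7. If M is near S, use nanopore sequencing. Ligate an overhang-complementary adapter to undigested DNA and measure tracts from adapter to subtelomere. Keeping only complete telomeres favors short ones, so sort reads longest first, track the running median telomere length, and stop when read length drops below it. Report that median and the fraction under 3 kb.

The rough offset rests on C57BL/6 material cut with HinfI. Recalibrate if you change strain or enzyme, and never apply it to individual chromosome ends.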